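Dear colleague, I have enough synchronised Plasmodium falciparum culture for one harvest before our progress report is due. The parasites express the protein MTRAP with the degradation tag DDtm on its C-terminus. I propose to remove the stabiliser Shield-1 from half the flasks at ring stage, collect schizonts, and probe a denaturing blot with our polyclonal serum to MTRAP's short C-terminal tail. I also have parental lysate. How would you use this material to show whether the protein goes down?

Get an antibody against MTRAP's thrombospondin repeats or middle region before you spend that lysate. Either reveals the full-length fusion on denaturing P. falciparum blots. The tail serum detects native MTRAP but misses MTRAP-DDtm, so you would see no fusion band whether or not degradation occurred.

Keep the control flasks in 2 μM Shield-1 and harvest both sets at the same stage. Load the parent, both tagged samples and serial dilutions of the stabilised sample, which give you the linear range and detection limit. Find the band that the parent lacks, near native apparent mass plus tag mass. Correct it for loading and report 1 − (withdrawn / stabilised).

A student copied on the exchange asks, "Do we actually know why the serum stops seeing it?"

The cause hasn't been pinned down. Serum against a short peptide may recognise only a few sites, and a tag next door could disrupt them. The other antibodies detect the fusion whatever the explanation, so borrow one and use it for this harvest.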